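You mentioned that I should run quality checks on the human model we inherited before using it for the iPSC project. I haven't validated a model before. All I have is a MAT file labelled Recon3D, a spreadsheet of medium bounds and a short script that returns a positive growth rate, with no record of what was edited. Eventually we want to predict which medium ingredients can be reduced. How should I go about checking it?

Start by comparing it with a fresh copy of Recon3D from VMH or BiGG, whichever matches your identifiers. Differences in reactions, bounds, gene rules and objective will reveal likely edits. Then, in the COBRA Toolbox:

- Close all uptakes and sinks, and relax forced fluxes. Maximum growth and ATP hydrolysis should be zero, and fastLeakTest should find nothing.
- Run checkMassChargeBalance on edited internal reactions.
- Check the spreadsheet against your recipe, looking for extra nutrients and concentrations used as rates.
- Apply the medium with sinks closed and compare growth with your cells, roughly 0.03 per hour for daily doubling. If it is zero without lipids, suspect version 3.01's missing generic acyl synthesis, normally hidden by a triglyceride sink. Pool real acyl-CoAs into Rtotal-CoA, make that interconvertible with Rtotal2-CoA and Rtotal3-CoA, and repeat the leak tests.
- Remove each essential amino acid in turn. Growth should stop, and otherwise suspect sinks or peptide uptake.

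Before predicting reductions, measure consumption in spent medium, because uptake bounds will largely determine your answers.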